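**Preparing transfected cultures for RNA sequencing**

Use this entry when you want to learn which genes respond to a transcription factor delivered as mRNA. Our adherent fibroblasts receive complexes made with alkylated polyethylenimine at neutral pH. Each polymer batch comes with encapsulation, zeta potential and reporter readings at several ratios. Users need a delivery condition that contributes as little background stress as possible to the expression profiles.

1. Measure diameters after complexation, especially at low ratios. Fully encapsulated RNA can sit in aggregates even above +40 mV.
2. Check viability before choosing the brightest condition. Aggregates can transfect harder and injure more than polymer-rich preparations, contaminating your profiles with stress responses.
3. Repeat micron-sized preparations at pH 5.4 with identical amounts, plus buffer-only and polymer-only controls. If size and toxicity both fall, aggregation is implicated because polymer dose has not changed.
4. Sequence cells given a dispersed, well-tolerated preparation. Try a higher ratio first, since acidic mixing can reduce delivery.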